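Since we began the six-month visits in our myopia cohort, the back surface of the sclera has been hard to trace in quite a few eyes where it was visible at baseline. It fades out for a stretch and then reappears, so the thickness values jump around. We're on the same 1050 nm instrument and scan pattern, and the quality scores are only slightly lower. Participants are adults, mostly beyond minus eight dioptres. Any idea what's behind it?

Most likely the eyes are sitting differently in the imaging window at follow-up. In long, steeply curved eyes, the back of the sclera is barely above noise, and a little extra depth, tilt or defocus loses it in patches. Quality scores mostly reflect the bright retina, so they hardly move. Real scleral change in this many adults over six months is unlikely.

These are the causes I'd check, in order:

- Positioning or focus has changed, perhaps with a new operator. The fade will fall where the wall is steepest or furthest from the sensitive end of the window. Match baseline pupil entry and dilation, level the scan, focus slightly deeper and bring the sclera towards zero delay without folding the image.
- Averaging or processing has changed. Poor fixation can reduce the frames actually averaged, and a software update can alter contrast. Compare frame counts and versions, and export both visits identically.
- The scan crosses slightly different tissue. Vessels cast shadows, and adjoining Tenon's tissue or muscle can erase the edge despite good signal. These gaps stay with the anatomy, so register to baseline and inspect neighbouring lines.
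- The instrument has lost sensitivity. Suspect this if failures begin at one date across operators. Clean the objective and have the output power checked.

The quickest test is to put ten affected scans beside their baselines and compare height, tilt and frame count. Then rescan three or four people, once as usual and once carefully matched to baseline, after a few blinks. If the boundary returns, it's acquisition, and a baseline screenshot at the instrument will help prevent recurrence. If it stays missing at matched locations with good averaging, call for service.

For existing data, mark faded stretches as missing rather than letting the software bridge them, and compare only locations visible at both visits. Report how much was lost, since thicker sclera tends to disappear first and dropping it can bias your averages thin.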